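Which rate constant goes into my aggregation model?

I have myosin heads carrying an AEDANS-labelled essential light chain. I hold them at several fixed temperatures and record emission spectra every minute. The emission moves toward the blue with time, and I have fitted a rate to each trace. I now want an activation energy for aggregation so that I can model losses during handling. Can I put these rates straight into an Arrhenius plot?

Best answer: You could end up calling an activation energy for light-chain release one for aggregation. AEDANS can emit about 5 nm further to the blue on the free chain than on the bound chain, so your traces may track release as the regulatory domain melts.

Record unheated spectra of the free labelled chain and the complex, exciting at 365 nm. Then heat the free chain alone and follow the intensity ratio I450/I535. If it starts bluer and shows no transition, release is the likely source. Measure aggregation separately, for example by light scattering, for your model.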